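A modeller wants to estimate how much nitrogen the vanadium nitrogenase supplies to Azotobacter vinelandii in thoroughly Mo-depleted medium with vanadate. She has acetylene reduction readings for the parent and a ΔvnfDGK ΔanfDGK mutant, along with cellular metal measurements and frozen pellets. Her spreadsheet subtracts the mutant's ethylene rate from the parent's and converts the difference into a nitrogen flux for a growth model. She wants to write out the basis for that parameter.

Begin with the gas. One nmol per mL of headspace is about 25 ppm, so the rate per mL at OD600 1 is:

R = ppm × headspace mL / (25 × OD600 × culture mL × minutes).

Each rate sums enzyme abundance times turnover. Writing N for the NifDK contribution and A for that of the alternative enzymes gives:

R(parent) − R(mutant) = A(parent) + N(parent) − N(mutant).

Subtraction isolates A only if the N terms cancel. Here they cannot be assumed to, because the mutant accumulates far more NifDK, plausibly charged with FeV-co. Its rate can equal the parent's, leaving a difference near zero even when the parent relies on Vnf. Ethane cannot rescue the calculation, since both can give about 0.6%.

She should drop the subtraction and blot the pellets for NifDK, VnfK and VnfG. Residual Mo accounts for roughly 0.2 nmol/min per pmol, which she can compare with R. The cofactor assignment is tentative without vanadium-free cultures and purified protein. For the model, she should measure 15N2 incorporation directly, including a ΔnifDK strain, because matching ethylene rates do not establish matching nitrogen fixation.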